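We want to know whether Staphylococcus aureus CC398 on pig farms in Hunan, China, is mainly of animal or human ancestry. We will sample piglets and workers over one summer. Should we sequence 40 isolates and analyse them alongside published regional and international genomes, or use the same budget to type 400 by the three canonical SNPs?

Best answer: Your larger survey would sort everything by one subgroup's badge. Any other subgroup without that badge is misfiled, however many samples you take. Think of the diatom symbiont that ecologists count by orange fluorescence: in some blooms it is inexplicably red, and examining more filters just yields more apparently empty hosts.

Your badge marks the livestock lineage common in Europe and North America. The 400 calls could therefore give you a precise, mistaken finding that the pigs mostly carry human strains.

Sequence the 40. China has a separate animal-adapted clade, pig MRSA included, that the SNPs call "human". Make sure that your recombination-masked core-genome tree contains Chinese animal genomes, including methicillin-susceptible ones, because you need them to recognise it. Map host and gene content onto every clade. Regional livestock isolates should cluster with animal isolates and lack the full set of scn, chp and sak, with tet(L) rather than tet(M) as supporting evidence. Count them as animal in ancestry.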